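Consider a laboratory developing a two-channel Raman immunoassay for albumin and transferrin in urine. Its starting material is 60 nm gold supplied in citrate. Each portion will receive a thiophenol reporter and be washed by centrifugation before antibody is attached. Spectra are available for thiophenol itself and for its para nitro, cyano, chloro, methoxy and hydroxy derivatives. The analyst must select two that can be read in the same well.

The wash comes before the antibody, so these particles must survive centrifugation on electrostatic repulsion alone. Thiol binding removes citrate and weakens that repulsion. A pair selected purely for distinct peaks may therefore end up as sediment.

The useful predictor is the substituent's Hammett constant, σp. Positive values denote electron withdrawal and go with better retention of negative charge, possibly because more reporter binds as thiolate, although this explanation is unproven. Hydrophilicity gives no such protection.

Arrange the candidates in descending order: nitro (0.78), cyano (0.66), chloro (0.23), hydrogen (0), methoxy (−0.27) and hydroxy (−0.37). Set aside those below roughly −0.2, then work down from the top until two have distinguishable bands. Nitro and cyano qualify immediately, at 1336 and 2225 cm⁻¹.

Because the cutoff may vary with particle size, pH and thiol dose, verify the choice after resuspension, when marginal coatings reveal themselves. A sound preparation remains red and retains the same absorbance near 539 nm as an uncoated portion washed beside it.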